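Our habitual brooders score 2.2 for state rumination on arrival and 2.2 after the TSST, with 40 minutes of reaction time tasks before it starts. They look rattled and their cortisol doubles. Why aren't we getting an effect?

My best bet is that your arrival score is hiding a rise. Brooders often arrive already ruminating, and 40 minutes of reaction time tasks may distract them, so scores may fall and then be pushed back to 2.2 by the TSST. The doubled cortisol shows that they were stressed, but can't tell you whether they ruminated. Add a rating after the tasks, just before the TSST instructions. Keep an early baseline too, taken after a rest matching the post-stress one, because busy people ruminate less than idle ones. Check the change against both.

Next, you may be asking too soon. Rumination needs idle time, and straight after the arithmetic people have had none. Leave them alone for ten minutes without phones or forms, then ask about that period, and repeat at 20 to 30 minutes.

The wording could also be responsible, since items about what people usually do will barely move. Use a momentary scale such as the Brief State Rumination Inventory, and add a few questions about replaying the interview, because their thoughts may change topic without changing in amount.

If any have done the TSST before, look at them separately, since rumination may barely rise on a repeat.

Run eight to ten people new to the TSST with ratings after the initial rest, after the tasks, immediately after the TSST and after the quiet period. A dip and rebound points to the baseline, a late rise to timing, and flat scores despite reported replaying to the scale. If it stays unclear, compare against a placebo TSST preceded by the same tasks. Your existing two ratings can't show that there was no effect.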